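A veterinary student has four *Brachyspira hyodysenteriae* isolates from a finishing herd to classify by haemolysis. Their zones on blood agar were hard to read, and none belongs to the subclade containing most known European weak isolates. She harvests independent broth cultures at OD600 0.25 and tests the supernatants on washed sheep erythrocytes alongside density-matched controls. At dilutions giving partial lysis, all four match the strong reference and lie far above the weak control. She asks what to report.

She should report all four as strongly haemolytic.

Question 1. What supports that report?

Answer. She calculates percentage lysis from the absorbances as 100 × (sample − broth)/(detergent − broth), with sterile broth and detergent defining zero and complete lysis. Judged against the variation among her controls, each isolate sits with the strong reference. Because lysis was partial, saturation is not concealing a difference.

Question 2. When would a harvest at 0.25 alone be insufficient?

Answer. It would be insufficient if an isolate had fallen clearly below the reference. Certain strains look weak on agar and in thin cultures, yet equal the reference at about 0.55. A low early reading therefore stays unresolved until a denser culture is tested with matched controls, and an isolate outside the usual weak subclade would have priority.

Question 3. Does she need those denser cultures?

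Answer. She does not. Their purpose is to uncover strong activity that an early sample missed, and her isolates have already displayed it. With no weak call to confirm, she can finish the report from the data in hand.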